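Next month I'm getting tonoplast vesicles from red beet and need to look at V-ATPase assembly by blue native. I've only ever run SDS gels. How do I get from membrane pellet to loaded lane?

You solubilise the membranes in mild detergent, spin, and add Coomassie G-250 to supply the charge. Keep everything cold, with no SDS or heating.

- Resuspend the pellet in 50 mM Bis-Tris pH 7, 50 mM NaCl, 10% glycerol and protease inhibitors, then assay protein. Wash first if the vesicles come in potassium-rich buffer, which promotes precipitation with the dye.
- Bring 50 µg to 20 µl with 1% DDM (4 g/g protein) and leave on ice for 30 minutes. Initially, also try 0.5% DDM and the gentler digitonin at 1.5%.
- Spin at 100,000 g for 15 minutes, or 20,000 g for 30.
- Add 1 µl of 5% G-250 to the supernatant and load about 20 µg on a 3 to 12% native gel beside native markers.
- Start at 100 V, then raise to 150 V. For blotting, change the cathode buffer from 0.02% to 0.002% dye a third of the way down, and use PVDF.

Expect intact enzyme around 800 kDa, V1 around 500 to 600, and Vo around 250 to 300. Probe for a subunit of each sector.

Handling alone can release V1, so avoid repeated thawing, nitrate, iodide and chilling with MgATP. Ask your supplier now whether the prep includes a KI wash, and request some soluble fraction, where previously detached V1 will be.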